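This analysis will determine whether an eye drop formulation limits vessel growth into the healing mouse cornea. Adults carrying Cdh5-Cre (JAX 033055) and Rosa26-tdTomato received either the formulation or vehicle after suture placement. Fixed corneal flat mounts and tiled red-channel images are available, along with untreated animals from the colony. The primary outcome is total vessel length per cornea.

Length will be traced from CD31-stained tubes, because red strands may include sensory axons. This driver labels nearly all dorsal root and nodose neurons, probably through temporary embryonic activity, while sparing sympathetic stellate neurons.

Labeling of the trigeminal ganglion, which supplies the cornea, is not established. We will therefore stain trigeminal and dorsal root ganglia from several untreated adults for NeuN and report the proportion of neurons expressing tdTomato. Any follow-up requiring live fluorescence will use Tie2-Cre, which spares dorsal root neurons, once it passes the same trigeminal check.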